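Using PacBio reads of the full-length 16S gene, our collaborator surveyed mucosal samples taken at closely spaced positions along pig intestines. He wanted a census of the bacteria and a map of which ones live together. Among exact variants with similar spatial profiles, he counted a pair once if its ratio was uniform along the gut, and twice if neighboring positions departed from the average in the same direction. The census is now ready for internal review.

Ratios along a gut are as ambiguous as ratios through time. Unrelated bacteria occupying the same mucus layer can stay proportional everywhere. Meanwhile, two copies from one chromosome can change ratio smoothly if strains with different copy proportions favor different segments. Longer reads sharpen classification, but each still covers just one gene copy.

The spatial profiles should serve only to propose pairs within each pig, using both read counts and relative abundances. He should then identify both sequences and, most importantly, look for them in whole genomes of their taxa and related species.

A closely tracking pair counts once when a single genome has perfect matches at distinct loci. It counts twice when the members belong to different taxa and each is much further from the other's genomes than those genomes' copies are from one another, typically around 1% at most. Remaining near-identical pairs need both totals reported, because draft assemblies often lose copy differences.

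Reference strains may differ from those in these pigs, so he should test merges against the expected copy ratio and revisit any where one member dominates a segment without its partner.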